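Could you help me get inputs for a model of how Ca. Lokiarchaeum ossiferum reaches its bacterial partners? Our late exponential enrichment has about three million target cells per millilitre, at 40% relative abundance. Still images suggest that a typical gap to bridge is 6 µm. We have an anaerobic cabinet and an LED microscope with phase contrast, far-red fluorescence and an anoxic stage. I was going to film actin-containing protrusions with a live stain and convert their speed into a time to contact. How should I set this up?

Use the original FastAct to establish which structures contain actin, and take the model's speed from unstained cells. The stain roughly halves protrusion growth speed, which would about double your predicted contact time.

1. Order SPY650-FastAct and check that the name has no X suffix. FastAct_X and SiR-actin are attractive for eukaryotic work, but they hardly label this organism.
2. Split your present culture into stained and unstained portions. Its growth phase is suitable, and it exceeds the required million target cells per millilitre and 20% abundance.
3. Add probe stock directly to one portion at 1:1,000. Load and seal both in glass chambers inside the cabinet. Skip poly-L-lysine, which slows protrusions and migration.
4. Wait a minimum of three hours. This dilution and timing work, although neither is a proven optimum.
5. Record near 22 °C under anoxic gas, taking a frame every 10–30 seconds. Use 50 ms exposures at 640 nm for the stained chamber and phase contrast for the other.
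6. Verify that unstained cells and the bacteria in the stained chamber do not fluoresce. In separate aliquots, about 50 ng/ml swinholide A should stop protrusion growth and migration, and 100–250 ng/ml should dim the label without removing it. Cytochalasin B has too little effect here to serve as a control.
7. Align each movie on the cell body, draw kymographs along growing protrusions, and divide length change by elapsed time.
8. Report stained speed divided by unstained speed as the probe's perturbation. The expected value of about one half rests on few observations, so do not simply double the stained speeds.
9. Calculate contact time in minutes as 6 µm divided by the unstained speed in µm/min.

That time assumes uninterrupted growth straight towards the partner at your imaging temperature. Your model will need to handle pauses, retractions and misses separately.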